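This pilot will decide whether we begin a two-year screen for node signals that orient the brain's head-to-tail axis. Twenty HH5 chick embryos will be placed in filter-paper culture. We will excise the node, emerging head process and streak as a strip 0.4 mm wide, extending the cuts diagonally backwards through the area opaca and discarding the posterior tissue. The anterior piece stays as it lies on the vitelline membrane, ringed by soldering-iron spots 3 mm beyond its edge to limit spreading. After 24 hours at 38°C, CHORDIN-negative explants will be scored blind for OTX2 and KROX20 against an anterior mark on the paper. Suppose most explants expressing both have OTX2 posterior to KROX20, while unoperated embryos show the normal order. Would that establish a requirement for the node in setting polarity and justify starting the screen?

Let's first ask whether the staining could mislead us. Residual node is a concern, but selecting CHORDIN-negative explants makes substantial persisting organiser tissue unlikely. Blind scoring limits our bias, and unoperated embryos show that the probes and culture can give the normal order. General damage might erase a domain, but it would not readily swap two of them. So we can accept that OTX2 lies behind KROX20 relative to the mark.

The mark, though, is on the paper, and our conclusion is about the tissue. We are assuming that the two stay in register for 24 hours. An intact embryo is held taut by its attached margin, whereas we have cut out the midline and freed the whole posterior edge. The burns are 3 mm away, so they leave room for movement. As the wound opens or heals and the remaining margin spreads, the piece could turn, or its two posterior flaps could swing forwards. Prospective hindbrain would then end up ahead of prospective forebrain, with every cell keeping its original identity. Because we make the same cuts each time, this could happen in most explants, and unoperated controls would tell us nothing about it.

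We should also remember that the HH5 neural plate already has some regional bias. Removing a polarising signal might plausibly leave that pattern intact or blur it, but a consistent reversal needs more explaining. That makes movement a serious alternative, although we have not shown that it occurs.

We can distinguish the readings by putting different fixable dyes into the anterior and posterior neural plate at surgery, photographing them during culture, and locating them against the final expression domains. If originally anterior cells still express OTX2, the tissue has moved. If they express KROX20 while originally posterior cells express OTX2, polarity really has changed, though the excised head process and streak would remain candidates alongside the node.

I am confident that the proposed result would not establish the requirement. We should run the pilot with the dye marks and hold the screen until they show a change of identity.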